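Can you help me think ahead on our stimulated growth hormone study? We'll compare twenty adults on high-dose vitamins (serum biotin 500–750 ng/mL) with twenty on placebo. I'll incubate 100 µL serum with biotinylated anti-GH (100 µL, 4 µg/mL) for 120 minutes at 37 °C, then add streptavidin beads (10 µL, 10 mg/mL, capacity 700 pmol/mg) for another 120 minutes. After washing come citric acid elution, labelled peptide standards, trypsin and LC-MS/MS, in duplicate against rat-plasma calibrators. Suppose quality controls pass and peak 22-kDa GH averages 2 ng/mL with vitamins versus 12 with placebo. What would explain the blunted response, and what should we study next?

The likeliest explanation is biotin interfering with GH capture, so validate the assay before studying pituitary effects.

Each 100 µL of serum from the vitamin group contains 50–75 ng of biotin, or roughly 200–300 pmol. Your 0.1 mg of beads binds only 70 pmol, and the antibody amounts to about 2.7 pmol. Free biotin exceeds bead capacity three- to fourfold and binds faster than the bulky antibody, so much of the antibody-bound GH will be washed away. That could readily turn 12 ng/mL into 2.

The labelled peptides go in after elution and cannot correct for this loss. Calibrators and quality controls without added biotin will capture normally and pass.

Next, spike placebo serum with 500–750 ng/mL biotin and compare it with unspiked aliquots. Then reassay both groups using antibody covalently coupled to beads, or preloaded onto the streptavidin beads, ideally adding labelled intact GH before capture. Confirm recovery in the biotin-spiked serum. Only a difference that survives this would justify investigating GH secretion.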